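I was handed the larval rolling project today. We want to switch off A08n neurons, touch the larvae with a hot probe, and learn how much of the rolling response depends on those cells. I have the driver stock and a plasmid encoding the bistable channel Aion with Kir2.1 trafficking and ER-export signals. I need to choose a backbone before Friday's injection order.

My first instinct is our usual 20xUAS vector. That would suit KCR1, with its validated lines, but this Aion could depress rolling before illumination and shrink my apparent effect. I will use 5xUAS pUAST-attB, which should silence adequately.

The evidence covers just one neuron type, so I will first compare unlit, retinal-fed larvae with driver-only and effector-only controls. If they differ, I will block stray light, apply 595 nm closing light, and retest. If the deficit stays, expression must come down. I want normal rolling, clear inhibition, and recovery.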